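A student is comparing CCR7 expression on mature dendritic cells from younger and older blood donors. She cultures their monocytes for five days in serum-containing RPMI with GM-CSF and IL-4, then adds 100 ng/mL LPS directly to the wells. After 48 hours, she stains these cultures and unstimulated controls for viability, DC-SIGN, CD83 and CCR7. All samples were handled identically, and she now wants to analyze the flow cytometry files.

Question 1. When does leaving the differentiation medium in place compromise CCR7 expression?

Answer. The problem arises when TNF-α alone drives maturation. IL-4 opposes that response at concentrations as low as 1 ng/mL, so such cultures need thorough washing followed by fresh medium with GM-CSF and TNF-α as the only cytokines.

Question 2. Must this student repeat her cultures with a wash?

Answer. No. Her stimulus was LPS, and IL-4 has little or no effect on the CCR7 that LPS induces. Adding it to the existing medium was reasonable, and the remaining IL-4 gives her no grounds to discard or adjust the measurements.

Question 3. How should she analyze the files?

Answer. She should proceed in the ordinary way, gating on live, single, DC-SIGN-positive cells and confirming maturation against each donor's unstimulated control. She should then record the CCR7-positive percentage and median fluorescence and compare the age groups, treating each donor as one independent observation. Her conclusions will describe LPS-matured cells under these culture conditions.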